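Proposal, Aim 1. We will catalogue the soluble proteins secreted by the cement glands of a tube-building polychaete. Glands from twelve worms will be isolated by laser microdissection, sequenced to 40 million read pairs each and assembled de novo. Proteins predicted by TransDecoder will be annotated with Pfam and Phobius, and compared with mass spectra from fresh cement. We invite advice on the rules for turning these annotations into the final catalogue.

Review. Contamination by neighbouring tissue would ordinarily be my first objection, but microdissection largely answers it. The rules need instead to allow for one prediction being built on another. The first fixes where a sequence begins, and the second treats that position as fact. An error in the first thus comes out as a plausible answer from the second, with nothing to announce it.

TransDecoder may select too early a start, or translate from the transcript's edge when no in-frame stop intervenes. Either leaves a signal peptide set back from the N-terminus, where Phobius can annotate it as a transmembrane helix. A simple filter would omit real cement components, and any found by mass spectrometry might be dismissed as membrane debris.

I recommend that the authors correct starts first and filter afterwards. Phobius should see every ORF, whether complete or 5′-partial. Proteins lacking a signal peptide but showing an early helix, provisionally one beginning within about 70 residues, should be trimmed to the closest methionine upstream of it and analysed again. A new start should stand only if Phobius now finds a signal peptide. Proteins without such a methionine should be reported as unresolved.

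The false-rescue rate is unknown, so the spectra should also be searched against the untrimmed sequences. Peptides from a removed segment would argue against that edit, as would conservation of the segment in homologs. The surviving rescues should be flagged and combined with the first-pass positives, and only then should proteins with remaining helices be excluded.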